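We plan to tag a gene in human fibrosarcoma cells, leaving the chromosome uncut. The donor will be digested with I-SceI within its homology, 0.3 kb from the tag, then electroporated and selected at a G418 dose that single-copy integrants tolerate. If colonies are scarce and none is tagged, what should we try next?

Harsh selection is the usual suspect, but your dose spares cells with one copy.

I'd look instead at the fact that the donor is made reactive before it travels. Whatever readies a molecule to react can also expose it to destruction on the way. Your free ends promote recombination, but may invite degradation first, so you could blame the locus for a delivery problem.

That explanation is unproven, but in the fibrosarcoma line where this is known, pre-cut donor gives about a third as many colonies per viable cell as donor cut inside the cell, and may give no targeted clones.

Next, electroporate 10 micrograms of circular donor with about 13 micrograms of nuclear-localized I-SceI expression plasmid in 0.8 mL. Expect at most a few targeted clones per thousand colonies. Also move the cut to about 1 kb from the tag, keeping homology on both sides, since limited evidence suggests that edits as close as yours are usually lost.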